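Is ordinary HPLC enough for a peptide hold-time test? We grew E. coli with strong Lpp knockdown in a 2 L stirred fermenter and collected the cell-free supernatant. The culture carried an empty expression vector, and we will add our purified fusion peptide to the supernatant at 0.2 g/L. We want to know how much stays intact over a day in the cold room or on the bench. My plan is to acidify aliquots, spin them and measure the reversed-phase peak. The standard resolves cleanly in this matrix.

Yes, your plan suits this experiment.

There is a known concern when strongly Lpp-depleted cells make a periplasmic peptide in a stirred tank. They shed outer membrane vesicles, which probably carry the product inside them and shield it from acid extraction. HPLC can then miss nearly everything, and titer has to come from SDS-treated whole supernatant on a Tricine gel until the two assays agree.

Your culture carried an empty vector, however. It made no peptide to package as the vesicles formed. Everything you will measure is added from outside as free peptide, so a spiked standard really does represent your sample. Go ahead as usual.

1. Prepare a calibration series covering the starting concentration and the lowest level you care about. Run unspiked supernatant to check for interfering peaks.
2. Add peptide to replicate tubes of supernatant for each temperature. Set up matching tubes in buffer to reveal losses unrelated to the broth, such as adsorption to plastic.
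3. Take an aliquot immediately, then sample at intervals across the day.
4. Acidify each aliquot promptly and identically, centrifuge it, and keep the clear liquid cold until injection. Reinject an early sample at the end to check that it is stable while waiting.
5. Integrate the intact peptide peak, leaving out any new fragment peaks. Convert area to concentration and correct for dilution by the acid.
6. Compare the time-zero concentration with the amount added to establish recovery. Calculate percent remaining as 100 times the concentration at each time divided by the concentration at time zero.

Choose the longest hold that keeps the loss within your acceptance limit. HPLC is more precise than gel densitometry, which makes it the better tool for following modest losses here.

If you later measure peptide made by the cells themselves in that fermenter, validate the assay against a gel then, because this experiment does not test that extraction.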